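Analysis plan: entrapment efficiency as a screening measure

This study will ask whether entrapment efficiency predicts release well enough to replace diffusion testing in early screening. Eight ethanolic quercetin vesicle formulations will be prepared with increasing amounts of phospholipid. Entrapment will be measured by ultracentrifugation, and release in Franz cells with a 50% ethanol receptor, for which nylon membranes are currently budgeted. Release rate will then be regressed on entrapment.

The budgeted nylon could distort the regression at its high-entrapment end. Relative to PTFE, nylon slows a lipid-rich, high-entrapment quercetin formulation about threefold while leaving solution rates nearly unchanged. A convincing correlation could therefore come from the membrane despite a fast control.

All eight formulations and a solution will instead be run in replicate on hydrophobic 0.2 µm PTFE, conditioned for one hour in 50% v/v aqueous ethanol. PTFE gives lower retention and briefer lags, without guaranteeing accuracy. Only PTFE rates will enter the regression.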